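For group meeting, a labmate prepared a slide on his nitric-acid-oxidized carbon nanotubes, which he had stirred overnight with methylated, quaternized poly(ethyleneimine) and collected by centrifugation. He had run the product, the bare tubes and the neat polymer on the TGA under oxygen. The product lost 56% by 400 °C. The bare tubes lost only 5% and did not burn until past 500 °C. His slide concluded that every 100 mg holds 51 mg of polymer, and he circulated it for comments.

Taken as it stands, the slide probably overstates the polymer, perhaps by a factor of two or three, and understates the tubes. Once they carry this kind of coating, oxidized tubes can apparently burn at the same time as the polymer, well below their usual temperature. Their carbon then gets booked as coating. His controls cannot catch this, because neither contains tubes and polymer in contact.

He should keep the curves as a sign that coating occurred and get the amount from a nitrogen balance.

1. Wash away free polymer and any reagents or solvents that contain nitrogen, saving the liquids. Dry the solid thoroughly.
2. Submit replicate portions of the product, the starting oxidized tubes and the neat polymer for CHN analysis. The reference must be the very derivative he used, since quaternization and counterions alter nitrogen content.
3. Confirm that the rise in nitrogen over the bare tubes is clearly larger than the variation between replicates.
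4. Insert the nitrogen mass percentages into polymer wt% = 100 × (N_product − N_bare)/(N_polymer − N_bare).
5. Subtract the answer from 100 to obtain the nanotube percentage.
6. Add the bare tubes' small share of mass loss to the calculated polymer content. If the observed 56% lies well above that sum, early burning is the likely reason.
7. For an independent check, assay the polymer in the supernatant and washes and deduct it from the amount added.

The calculation assumes that the polymer has the same composition bound as neat. It would be less precise on nitrogen-rich tubes and useless for a nitrogen-free coating. Early burning has been inferred for only a narrow range of materials, without direct measurement, so he should not simply divide his figure by a fixed factor. Until the nitrogen values arrive, the slide should give the mass loss and state that the composition is undetermined.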